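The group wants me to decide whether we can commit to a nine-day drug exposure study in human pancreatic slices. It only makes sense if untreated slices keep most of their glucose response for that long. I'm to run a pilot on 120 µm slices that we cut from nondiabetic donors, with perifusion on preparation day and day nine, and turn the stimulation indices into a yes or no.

My answer will depend heavily on what I count as the starting response. Human slices have a low index on preparation day, low enough that even ten-day cultures beat it. As drafted, the pilot could say yes while the controls lose much of the responsiveness they had on day one. We would then spend scarce tissue on an exposure that runs too long.

I need the reference slices to rest in culture for 24 hours first. I'll use the same washout for both runs and divide the day-nine index by the rested index, donor by donor. I also want absolute basal and stimulated insulin in the report, since a steady ratio can conceal a fall in both.

I can't say whether the early dip comes from temporary stress or from damaged cells spilling insulin into the basal samples. Resting improves the comparison in either case. I'm moving the first perifusion to day one, and I'll recommend the drug study only if day-nine secretion holds up against that.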